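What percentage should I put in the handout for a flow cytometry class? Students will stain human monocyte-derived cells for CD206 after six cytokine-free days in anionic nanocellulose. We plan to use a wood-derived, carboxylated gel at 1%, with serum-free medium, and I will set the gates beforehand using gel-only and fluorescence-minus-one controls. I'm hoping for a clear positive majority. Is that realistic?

Best answer: Beginners' gating would be most people's worry, but you are setting the gates yourself with suitable controls.

Look instead at where your expectation comes from. A result associated with a broad type of material doesn't necessarily carry over to each version, because surfaces with the same charge can have very different effects on cells.

Your version is carboxylated, so expect roughly 40% positive, with variation between donors. If the handout promises a majority, students who stain perfectly will think that they have failed.

For about 80%, you need phosphate as the anionic group. Sulfate won't help, as it gives only about 25%. These differences persist at similar stiffness, and their cause is unknown. Buy 0.5% phosphorylated gel and avoid watering it down: add one volume of 10× PBS per 19 of gel, then one volume of concentrated cells per 20. The figures come from few donors, so rehearse with your own batch before printing a number.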